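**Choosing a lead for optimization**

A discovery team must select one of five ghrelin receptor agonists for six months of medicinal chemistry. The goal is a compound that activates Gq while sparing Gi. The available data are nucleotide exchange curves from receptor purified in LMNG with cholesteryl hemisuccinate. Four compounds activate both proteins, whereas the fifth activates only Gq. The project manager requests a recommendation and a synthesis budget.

Retest the compounds in lipid before committing the budget. Detergent can erase one coupling with one ligand while leaving other responses intact, so the fifth compound's advantage could disappear in a membrane. Transfer the same preparation into 12% bicelles (DMPC:CHAPSO, 2.8:1), and compare Gq and Gi activation at saturating agonist with ligand-free bicelle baselines using Dunnett's test. If Gi activation returns, the selectivity depends on the environment and cannot justify the choice. If it remains absent there and in cells, advance the compound. Evidence for such rescue is limited, so let the test decide.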